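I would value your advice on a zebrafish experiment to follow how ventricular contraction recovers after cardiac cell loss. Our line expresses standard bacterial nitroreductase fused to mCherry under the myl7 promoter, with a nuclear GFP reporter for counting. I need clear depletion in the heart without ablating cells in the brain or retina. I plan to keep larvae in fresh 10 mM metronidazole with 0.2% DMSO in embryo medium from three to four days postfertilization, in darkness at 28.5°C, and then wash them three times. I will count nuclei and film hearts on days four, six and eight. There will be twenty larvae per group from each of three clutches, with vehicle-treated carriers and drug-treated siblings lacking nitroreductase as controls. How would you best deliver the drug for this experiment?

Sparing the brain and retina depends on where the drug is activated. Metronidazole in the water reaches the whole larva, but it becomes an efficient cell poison only where nitroreductase reduces it, and myl7 confines that enzyme to cardiomyocytes. The reactive products are short-lived and act essentially within the cell that makes them. Injecting near the heart would therefore add little selectivity. Such a small, permeable molecule would soon diffuse away, and the needle could injure the organ you want to film.

Can a bath sustain the dose? At 10 mM you have about 1.7 mg per mL, comfortably soluble, and each larva occupies less than a microlitre in millilitres of medium, so uptake will barely lower the concentration. A day is ample for penetration into an animal this small, and darkness protects the drug from light. The standard enzyme is fairly inefficient with metronidazole, so reducing the dose or duration would risk weak depletion.

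That concentration is near the range where prolonged exposure causes general toxicity, but 24 hours is usually tolerated. Your drug-treated siblings without the enzyme will reveal any direct effect on contraction or general health, while vehicle-treated carriers cover the transgene and the modest 0.2% DMSO. Three washes, even leaving a tenth of the liquid each time, bring the bath down to about 10 µM, far below an ablating dose.

Cells already damaged may continue dying after washout, and their GFP can linger, so day four may not capture the lowest count. Your day six and day eight measurements will help separate that delayed loss from recovery, and three clutches will show how repeatable the course is.

I would deliver it by whole-larva immersion exactly as you propose, with fresh 10 mM drug from day three to day four in darkness, followed by three washes. I am confident that targeted ablation will be confined to the heart. Its extent is less certain because expression varies among lines, and your nuclear counts will measure that.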